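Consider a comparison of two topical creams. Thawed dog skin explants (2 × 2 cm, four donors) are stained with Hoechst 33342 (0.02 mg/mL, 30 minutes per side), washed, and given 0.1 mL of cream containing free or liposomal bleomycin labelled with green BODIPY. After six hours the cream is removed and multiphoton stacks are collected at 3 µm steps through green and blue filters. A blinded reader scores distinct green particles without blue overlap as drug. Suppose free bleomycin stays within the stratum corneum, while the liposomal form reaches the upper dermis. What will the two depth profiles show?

Let's sketch depth along one axis and green particle count along the other, then ask what else could earn a count. Keratin, hair and dermal fibres all fluoresce. To erase the contrast, they would need to produce about as many qualifying particles as the drug does. However, their emission is generally broad, so much of it appears in the blue channel too and is rejected, while fibres and hair shafts look unlike discrete spots. Any remaining background should be similar for both creams on skin from the same donors. An untreated explant would establish that floor.

We should also ask what the rule misses. Bleomycin binds DNA, and thawed cells have leaky membranes, so some drug may overlap Hoechst-stained nuclei and be discarded. Diffuse drug will also escape a particle count. These losses would have to remove nearly all the deep signal to hide penetration, which is unlikely because liposome-associated drug outside nuclei remains countable and the upper dermis is mostly extracellular matrix.

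Finally, scattering weakens deeper signals, but dog epidermis is only a few tens of micrometres thick, leaving the upper dermis within multiphoton reach.

We therefore expect the free bleomycin profile to be confined to the first few optical sections, falling to background beneath the stratum corneum. The liposomal profile should extend through the epidermis into the upper dermis, tapering with depth. The comparison should correctly show deeper liposomal penetration, although the counts indicate where labelled particles are and do not measure total drug concentration.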